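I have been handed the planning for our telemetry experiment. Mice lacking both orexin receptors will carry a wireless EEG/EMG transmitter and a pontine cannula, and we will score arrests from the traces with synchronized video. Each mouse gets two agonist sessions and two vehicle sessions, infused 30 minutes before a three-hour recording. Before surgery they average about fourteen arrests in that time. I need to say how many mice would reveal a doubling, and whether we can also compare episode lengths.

Arrests can almost vanish in mice that have been cannulated in the pons and just infused, even with plain vehicle. Intraperitoneal saline does not do this, so systemic controls are no guide, and telemetry cannot record events that never happen. Simply halving fourteen for surgery could leave me tenfold too high.

First, I will assume 5% remain, or 0.7 per session, and also check 2% and 10%. About half my vehicle recordings may be empty.

Second, the evidence is thin and the cause unsettled, though stress is plausible. I will film pilot mice before surgery, after recovery without infusion, and after vehicle. That separates the implants' effect from the infusion's and gives me a measured rate to substitute.

Third, I must consider direction. We expect an increase, which can show against a rate near zero if it is large. Every mouse will get all sessions in random order, four or five days apart. To study suppression, I would first have to raise the vehicle rate, piloting untested options such as habituation, longer recovery, remote infusion or palatable food. I would not count on a running wheel.

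Fourth, for 80% power at a two-sided 5% level, n = 7.85 × [1/m + 1/(Rm)] / (ln R)². My summed vehicle count per mouse, m, is 1.4, and the rate ratio, R, is 2. That gives 18 mice, or 44 at 2% and nine at 10%. Extra session variability will raise this, so I will run negative binomial simulations from the pilot.

Fifth, I will analyze durations separately. They are roughly exponential, so a mean of N episodes has a relative standard error near 1/√N. A handful cannot establish that length is unchanged.

Finally, I will compare agonist with vehicle within mice, report preoperative rates alongside, and score wheel running and inactivity for general behavioral changes. A rise that stays below fourteen might partly be the drug undoing the procedure's suppression.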